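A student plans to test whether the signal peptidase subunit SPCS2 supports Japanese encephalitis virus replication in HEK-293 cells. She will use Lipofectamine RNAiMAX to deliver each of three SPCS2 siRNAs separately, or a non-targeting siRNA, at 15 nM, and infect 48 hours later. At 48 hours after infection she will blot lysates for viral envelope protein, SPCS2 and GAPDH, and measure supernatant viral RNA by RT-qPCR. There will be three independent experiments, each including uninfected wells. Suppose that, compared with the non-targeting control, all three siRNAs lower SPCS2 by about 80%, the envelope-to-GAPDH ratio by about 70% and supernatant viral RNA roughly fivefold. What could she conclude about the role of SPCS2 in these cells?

Let's start with what else could lower both viral readouts. Transfection might harm the cells, and fewer healthy cells would release less virus. But our control receives the same lipid and the same modest 15 nM of siRNA, so delivery toxicity is already in the comparison. Could losing SPCS2 itself kill cells? To get a fivefold drop from cell number alone, we would need to lose about 80% of the monolayer, which would be obvious. We also see 70% less envelope relative to GAPDH, so the remaining cells contain less viral protein. A viability reading on the uninfected wells would address subtler sickness, but toxicity is unlikely to explain an effect this large.

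Next we consider off-target silencing. Three separate sequences would each have to hit something else the virus needs, with similar effects. Their confirmed shared target is a much simpler explanation.

So we can conclude that SPCS2 supports efficient Japanese encephalitis virus propagation in HEK-293 cells, since depleting it reduces both cellular envelope protein and released viral RNA. Because 48 hours allows several rounds of infection, we haven't identified the affected step or shown whether SPCS2 acts directly or by maintaining the signal peptidase complex.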